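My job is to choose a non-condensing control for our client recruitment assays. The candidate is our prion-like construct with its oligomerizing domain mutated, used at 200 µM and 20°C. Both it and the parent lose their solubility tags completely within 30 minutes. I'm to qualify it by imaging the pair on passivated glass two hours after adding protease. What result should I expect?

Most people would ask whether uncut tag keeps the mutant dissolved, but cleavage is complete long before imaging.

What bothers me is certifying that something deliberately weakened can't act, after giving it only as long as the healthy version needs. Until the slow case responds, it looks exactly like an incapable one. Three-day carboplatin assays can miss real resistance in a similar way, probably because doomed cancer cells haven't yet died and get counted with the survivors.

So I expect droplets from the parent and a clear mutant well, whether or not the mutant can condense. I could end up approving a control that separates during longer assays.

Weak constructs in this family can stay clear for 10–12 hours after cleavage at concentrations that eventually give droplets, probably because they nucleate slowly. This mutant's overnight threshold could therefore lie below our working concentration. I'll seal dilution series of both proteins immediately after adding protease, hold them at 20°C, and compare them at 12 hours and again at 24. I'll approve the control only at concentrations that remain clear.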